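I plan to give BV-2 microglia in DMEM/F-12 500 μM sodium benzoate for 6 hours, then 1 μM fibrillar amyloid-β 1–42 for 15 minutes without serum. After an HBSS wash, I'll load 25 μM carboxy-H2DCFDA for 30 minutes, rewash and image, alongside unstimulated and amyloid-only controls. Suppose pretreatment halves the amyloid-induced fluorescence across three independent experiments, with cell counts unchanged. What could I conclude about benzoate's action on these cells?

My first thought is that benzoate scavenges hydroxyl radicals, so could it lower the signal without changing the cells? At 500 μM and a rate constant of roughly 6 × 10⁹ per molar per second, it would intercept them at about 3 × 10⁶ per second. Cellular proteins and metabolites consume them at roughly 10⁹ per second, so benzoate would capture under one percent, far short of half. It also reacts poorly with superoxide and peroxide, and washing should remove most of it before the probe arrives.

Next I wonder about timing, since the probe misses oxidants that disappear during the first 15 minutes. However, cell-bound fibrils should survive a wash and keep stimulating during loading. An amyloid-only signal above baseline would confirm that I am capturing a continuing response.

Could treated cells simply hold less dye? That would require a substantial change in ester cleavage or retention. With a pKa near 4.2, only about 0.3 μM benzoate is protonated in the medium, making appreciable acidification unlikely. Competition for anion export would tend to retain dye, and unchanged counts argue against cell loss. A benzoate-only well would help check for a baseline shift, but I have little reason to expect one this large.

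I would conclude that benzoate pretreatment reduces the amyloid-induced oxidative response in BV-2 cells, halving probe oxidation over roughly 15 to 45 minutes after stimulation. A change in cellular oxidant production or removal is the likeliest explanation, although this assay cannot distinguish those or identify the oxidant or enzyme involved.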